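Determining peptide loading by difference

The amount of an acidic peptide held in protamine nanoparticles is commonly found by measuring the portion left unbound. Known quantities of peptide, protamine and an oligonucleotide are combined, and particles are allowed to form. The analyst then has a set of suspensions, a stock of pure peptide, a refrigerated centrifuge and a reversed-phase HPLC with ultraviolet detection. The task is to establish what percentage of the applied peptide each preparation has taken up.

Standards and samples should both receive added protamine before injection. When protamine is scarce, some peptide can remain in the instrument and elute in the following run, particularly at high concentrations. Even 98% acetonitrile may not prevent this. Pure standards therefore lose signal, while supernatants are protected to varying degrees by leftover protamine. The calibration flattens and loading is underestimated. By calculation, a 10% loss confined to standards makes a true loading of 25% appear to be about 17%.

1. Remove the particles first, because extra protamine could change binding. Start with two spins of two hours at about 21,000 g and 4 °C, transferring the supernatant between them.
2. Prepare four or more peptide concentrations in water, each independently in duplicate.
3. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, including those already containing some. This supplies 75 µg/mL.
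4. Confirm that the solutions remain clear. If they precipitate, try acidifying before the addition, and revalidate.
5. Use a C18 column with 0.075% TFA and roughly 3.5–66.5% acetonitrile over 15 minutes, detecting at 215 nm. Run standards at both ends of the series. The procedure is unsuitable if protamine and peptide coelute.
6. Calibrate with pre-spike concentrations so that the dilution cancels. Loading (%) equals 100 × (1 − supernatant concentration / total applied concentration).

Support for this procedure is qualitative and limited to one peptide and system, and the proposed mechanism, ion pairing, is unproven. To validate it, inject the highest standard with and without protamine, following each with a protamine-only blank. Peptide should be negligible in the blank after the spiked standard. Peak area should also hold steady from the spike level to the highest total protamine expected. Persistent carry-over or a rising area calls for trying a larger spike. Lastly, verify recovery of peptide added to a real supernatant.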